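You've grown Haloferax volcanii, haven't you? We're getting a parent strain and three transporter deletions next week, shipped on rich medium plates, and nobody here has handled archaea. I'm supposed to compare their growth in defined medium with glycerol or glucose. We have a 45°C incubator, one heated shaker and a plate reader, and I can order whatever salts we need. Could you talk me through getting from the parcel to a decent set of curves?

I haven't grown anything myself, but H. volcanii is forgiving and your equipment is enough. Use the free Halohandbook's recipes for Hv-YPC and Hv-Min, and ask the sender for genotypes now, since common pyrE2 deletion strains need 50 µg/mL uracil.

- Order sodium chloride, magnesium chloride, magnesium sulfate, potassium chloride, calcium chloride and Tris, plus the recipes' nutrients, trace elements, thiamine and biotin. Avoid Bacto Peptone, whose bile contaminants lyse the cells.
- On arrival, restreak on Hv-YPC and incubate bagged at 45°C. Expect pink colonies in three to five days. Check the deletions by PCR and freeze stocks at −80°C in 20% glycerol with full salts.
- Grow three colonies per strain in Hv-Min with a substrate all can use, such as lactate.
- Wash exponential cells twice in carbon-free medium, never water or PBS, which burst them. Start at OD600 0.02 with 20 mM glycerol or 10 mM glucose for equal carbon, omitting the recipe's usual carbon mix. Include a no-carbon control.
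- Follow growth for three to five days at 45°C, using 150 µL per well, shaking and readings every 30 minutes.

Evaporation leaves salt crystals, so fill the outer wells with water and tape the lid. If the reader can't hold temperature, shake 20 mL in 100 mL flasks at 180 rpm and read samples three or four times daily.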